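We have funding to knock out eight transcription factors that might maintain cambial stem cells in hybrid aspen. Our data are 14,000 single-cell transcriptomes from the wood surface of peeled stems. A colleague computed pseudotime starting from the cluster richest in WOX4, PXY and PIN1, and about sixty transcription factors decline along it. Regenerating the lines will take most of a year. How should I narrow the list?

Verify the starting cluster before ranking anything, because every candidate depends on it. Peeled stems retain few initials, and ray parenchyma can top the list for those three markers. Your sixty factors could be ray genes that really rise during differentiation. Hybridizing a few to stem sections would offer false reassurance, as rays also lie beside the cambium.

First, make replicated RNA-seq references from laser-captured rays, vessels and fibers. Identify the corresponding clusters by requiring agreement between whole-transcriptome correlation and overlap of upregulated genes (at least twofold, adjusted P below 0.05). Evidence across labs is mixed and the frequency of this reversal is unknown, so let that comparison decide for your aspen.

If your root matches rays, make it a terminal state. Trace each endpoint's genes back to candidate ray and fusiform origins, and recompute the lineages separately. Then favor factors that peak with meristem gene sets at those origins and decline afterward.

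Even these may be regulators of early xylem precursors. If ANT is nearly absent, sample the bark side before choosing eight stem cell targets.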